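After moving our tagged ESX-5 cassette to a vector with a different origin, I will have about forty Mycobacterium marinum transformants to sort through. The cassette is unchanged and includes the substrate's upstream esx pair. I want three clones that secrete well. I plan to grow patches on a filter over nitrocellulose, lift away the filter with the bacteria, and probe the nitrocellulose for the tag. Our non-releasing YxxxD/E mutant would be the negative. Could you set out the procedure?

The usual approach is to use the motif mutant as the negative, and its flaw appears when it is carried over to Genapol extraction. In M. marinum, an ESX-5 substrate with its own esx pair can remain detergent-extractable after a motif mutation has stopped its release. Extraction experiments therefore call for a construct lacking the pair.

Your membrane collects only protein that leaves the bacteria and passes through the filter. Anything the mutant retains is lifted away with the cells, whether it lies on their surface or within the envelope. The motif mutant works as a negative in colony blots, so your plan is right as it stands.

1. Number the transformants and patch them onto a selective master plate, from which you will recover the chosen clones.
2. Spot similar amounts of each onto a sterile, low-protein-binding filter on selective agar. On every filter, include the original secreting strain and the motif mutant. Space the spots so that their signals will not merge.
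3. Grow at 30 °C until the patches are visible and similar in size.
4. Lay nitrocellulose on a fresh plate and set the filter on top, with the bacteria facing up. Mark the orientation and incubate for your usual capture period.
5. Lift off the filter with its bacteria. Rinse and block the nitrocellulose, incubate it with the tag antibody, wash, and add the secondary antibody.
6. Wash again and image at an exposure that does not saturate the positive control. Expect a clear spot beneath the original strain and background beneath the mutant.
7. Align the image with the patches and rank clones of comparable growth by their signal above the mutant's.

Pick the three strongest from the master plate, grow them under selection, and freeze them as your working stocks.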